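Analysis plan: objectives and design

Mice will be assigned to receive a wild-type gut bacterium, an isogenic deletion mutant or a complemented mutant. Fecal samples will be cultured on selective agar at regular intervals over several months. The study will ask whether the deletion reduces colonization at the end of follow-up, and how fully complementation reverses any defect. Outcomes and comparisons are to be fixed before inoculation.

Final colonization will be assessed from gut contents, because fecal negatives can conceal both carriage and rescue. Derivatives of one Klebsiella pneumoniae strain persist in streptomycin-pretreated male mice as long as two to three months beyond fecal detection. There, a fecal-negative complemented mutant can approximate wild-type gut loads, at about 10 to 100 times the nominal fecal limit. Whether this extends to other systems is not established, so paired samples will be examined here.

All animals, regardless of fecal status, will be retained to a common endpoint. Fresh feces and separate proximal intestine, ileum, cecum and colon contents will be diluted and plated on the same selective medium, with uninoculated and shedding mice as controls. Colony identity will be confirmed. Any plasmid-based selection will be accompanied by plating for a chromosomal marker.

Loads, detection limits and positive fractions will be presented by segment. Animals positive only internally will be classed as carriers without detectable shedding, and wholly negative animals as undetected at the stated sites and limits. Shedding duration will be analyzed separately, and internal rescue will be decided from segment loads and location.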